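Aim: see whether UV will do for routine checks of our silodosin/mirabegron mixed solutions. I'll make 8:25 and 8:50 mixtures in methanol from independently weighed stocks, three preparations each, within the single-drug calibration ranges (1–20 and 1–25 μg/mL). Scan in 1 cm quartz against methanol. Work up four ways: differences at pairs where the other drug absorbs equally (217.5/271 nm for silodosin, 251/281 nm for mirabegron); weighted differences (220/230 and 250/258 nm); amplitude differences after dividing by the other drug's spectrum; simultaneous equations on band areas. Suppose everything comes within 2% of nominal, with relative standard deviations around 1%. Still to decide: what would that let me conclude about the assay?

My main question is whether the other drug's absorbance really cancels. Silodosin is the more vulnerable measurement, since mirabegron is present at about three or six times its concentration, and 217.5 nm lies where methanol background and small wavelength errors matter more. But these mixtures test that directly. At a fixed silodosin level, leftover mirabegron signal would roughly double from 8:25 to 8:50. Recoveries within 2% at both ratios leave little room for it, particularly when calculations using different wavelengths agree.

Could a shared error make everything look right? All four calculations use the same scans, so they aren't four independent confirmations. However, independently weighed stocks test the preparation, and agreement with nominal would require any sizeable error to be offset by coincidence. A purity error in the common drug powder would cancel, but that is a matter for the reference material's certificate.

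I would conclude that UV is accurate to about 2%, with repeatability around 1%, for these methanolic mixtures at the tested ratios and concentrations, and will do for routine checks. I'd adopt the simplest calculation, the equal-absorbance wavelength pairs, with a check mixture in each run. Tablet extracts or degraded solutions would need their own validation.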